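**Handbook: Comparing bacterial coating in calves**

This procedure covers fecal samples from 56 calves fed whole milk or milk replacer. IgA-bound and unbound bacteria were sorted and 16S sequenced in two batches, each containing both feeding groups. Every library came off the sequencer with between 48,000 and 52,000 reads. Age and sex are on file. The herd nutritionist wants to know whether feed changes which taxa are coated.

The standard routine is to rarefy, score and compare. It can mislead when an animal's two fractions had very different raw depths, because rarefying may leave that influence in the scores. Here all libraries began at nearly the same size, so follow the routine without a depth covariate.

1. **Rarefy and filter.** Remove taxa undetected in 75% or more of either batch, because sporadic detections give unstable scores.

2. **Score each taxon.** Add a pseudocount to its bound (pos) and unbound (neg) relative abundances, then take −(log pos − log neg) / (log pos + log neg). Positive values indicate enrichment among coated cells.

3. **Compare whole profiles.** Use PERMANOVA on Euclidean distances, testing feed after batch and permuting within batches, so that processing differences are not credited to diet.

4. **Compare individual taxa.** Fit index ~ feed + batch + age + sex, controlling the false discovery rate because many taxa are tested.

5. **Verify the findings.** Bootstrap these non-normal scores and check agreement between batches. Repeat with log2(pos/neg) and a half-read pseudocount, since abundance also shapes the index.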